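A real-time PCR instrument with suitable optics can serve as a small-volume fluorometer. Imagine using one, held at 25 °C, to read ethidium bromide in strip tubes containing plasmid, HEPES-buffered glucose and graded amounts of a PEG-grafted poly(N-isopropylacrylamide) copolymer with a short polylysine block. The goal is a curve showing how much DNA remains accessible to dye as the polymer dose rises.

Most workers would begin by taking one tube of buffer and dye as the baseline for the whole run. That treats the polymer as having no effect on the dye, whereas such copolymers can remove around a quarter of its fluorescence in the absence of DNA. Any similar loss in the sample tubes would be counted as condensation.

Fill an additional strip with dye and the same polymer series, omitting the plasmid. Read it in the same run as the samples, dye alone and free DNA plus dye, and export the raw intensities. Subtract from each sample its DNA-free counterpart, then divide by the difference between free DNA and dye alone.

The procedure costs tubes and polymer but does not require knowing what causes the dimming. It is not guaranteed to give truer values. A plateau well below zero reveals oversubtraction, while one at or above zero does not vindicate the blank.

Use the single baseline only when the polymer's shift is negligible beside both the net free-DNA signal and the residual being reported. In all other cases, subtract tube by tube.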